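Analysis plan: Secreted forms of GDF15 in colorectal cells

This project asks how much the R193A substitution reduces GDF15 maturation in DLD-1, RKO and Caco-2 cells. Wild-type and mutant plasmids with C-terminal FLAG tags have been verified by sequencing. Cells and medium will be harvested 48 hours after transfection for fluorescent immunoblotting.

Each line will receive its own verdict, because its proteases may bypass the mutated site. We expect mature-sized protein from R193A in Caco-2. Cleavage at residues 209–212 could explain this but is untested.

Before blotting, we will list every pair of arginines separated by two residues throughout the precursor. We will predict product masses at 0.11 kDa per residue, plus tag and glycans, and note which products retain FLAG.

Every line will receive empty vector, wild type and mutant, with SW480 added as a control in which the mutation works. We will quantify reduced medium, since lysates show mostly precursor regardless of construct.

The endpoint is mature signal (about 12–15 kDa) divided by the sum of mature and precursor (about 35–40 kDa) signals, compared between constructs within each line. Matrix retention of precursor may inflate it.

Persistent cleavage will prompt separate convertase and metalloproteinase inhibitor treatments, followed by N-terminal identification of the product. We will call R193A uncleavable only in lines where mature protein is negligible.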